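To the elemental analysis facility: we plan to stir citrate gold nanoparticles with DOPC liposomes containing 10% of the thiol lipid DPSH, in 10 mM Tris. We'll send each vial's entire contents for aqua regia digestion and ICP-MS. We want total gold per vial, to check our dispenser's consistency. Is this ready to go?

Your mixture pairs two like-charged colloids in low salt, where repulsion tends to prevent bonding. DPSH's phosphate makes the liposomes negative, so most of the citrate gold will probably remain unattached despite the thiols. Anyone wanting conjugates would need to make the vesicles positive first.

That could affect your number only if free and bound gold were separated or counted differently. You are digesting everything, and both dissolve to give the same signal.

Please go ahead as written. Send the sealed vials with a gold-free blank and your nominal concentration. We'll digest in the original vials and report the total for each.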